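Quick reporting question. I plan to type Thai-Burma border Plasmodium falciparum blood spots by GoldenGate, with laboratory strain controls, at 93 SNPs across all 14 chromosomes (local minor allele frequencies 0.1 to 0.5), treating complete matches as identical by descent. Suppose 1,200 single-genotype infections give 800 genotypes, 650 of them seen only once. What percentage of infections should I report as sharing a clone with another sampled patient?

Let's follow a parasite to the assay. It copies itself asexually in the patient, then dries on the card, where its DNA may fragment but its SNP alleles stay fixed. Its barcode gets reshuffled when it mates with a different genotype in a mosquito, whereas selfing passes the barcode on intact. So the state we care about survives sampling.

Could an unrelated parasite carry the same barcode because we have too few markers? Even with every minor allele frequency at 0.1, the chance of matching at one SNP is 0.82, and across 93 independent SNPs it is about one in a hundred million. We have about 720,000 pairs, giving fewer than 0.01 chance matches, and the real frequencies make that far smaller. Some linkage won't use up that margin with markers on all 14 chromosomes. Very close relatives could occasionally match, but hardly often enough to shift a count in the hundreds.

Could a miscall separate our parasite from its clonemates? It could, making exact matching slightly conservative, but the laboratory controls will show whether errors are frequent enough to matter.

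Now we count infections. The 650 genotypes seen once account for 650 infections, leaving 1,200 − 650 = 550 in the other 150 genotypes. Taking each infection as a different patient, we report 550/1,200, or 45.8%, of single-genotype infections as sharing a 93-SNP genotype with at least one other sampled patient.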